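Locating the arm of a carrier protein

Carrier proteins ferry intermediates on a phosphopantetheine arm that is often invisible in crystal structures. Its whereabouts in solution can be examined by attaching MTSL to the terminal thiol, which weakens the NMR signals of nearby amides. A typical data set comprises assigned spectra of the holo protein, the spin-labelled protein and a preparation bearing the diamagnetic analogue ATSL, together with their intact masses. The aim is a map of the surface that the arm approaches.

A map made straight from MTSL-to-ATSL peak heights may place the arm too far from its closest contacts. ATSL can restrict the arm to two long-lived states, probably docked on the surface, and so divide the most informative signals in two. Measuring one component roughly doubles the ratio. Intact mass gives no warning, because conformers weigh the same.

The reference should therefore be the MTSL sample itself after reduction, which adds a single hydrogen atom. Once all paramagnetic data are collected, add a fivefold excess of ascorbic acid from a 200 mM stock and leave for two hours at 25 °C. DTT and TCEP are unsuitable because they release the label. Check the pH, confirm that recovering peaks have reached a plateau, and repeat the acquisition. The enhancement is Γ₂ = R₂(paramagnetic) − R₂(reduced).

Every reference should be overlaid on the holo spectrum and rejected if peaks are doubled. Evidence against ATSL is confined to one protein, and it remains usable for ascorbate-sensitive samples if it gives single peaks close to those of holo.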